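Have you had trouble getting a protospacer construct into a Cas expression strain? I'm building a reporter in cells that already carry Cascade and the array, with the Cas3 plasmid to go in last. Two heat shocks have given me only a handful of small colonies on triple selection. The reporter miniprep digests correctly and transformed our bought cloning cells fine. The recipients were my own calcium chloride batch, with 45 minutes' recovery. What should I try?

My first bet is low competence combined with abrupt triple selection, since homemade calcium chloride cells are often orders of magnitude worse than bought ones. Electroporate 10 to 50 ng into fresh cells washed three times in ice-cold 10% glycerol, recover for 90 minutes in SOC, and plate everything. Keep Cascade repressed, use the low end of each antibiotic's usual range, and allow up to two days.

Alongside, transform the same amount of reporter backbone without the protospacer. If both do badly, the problem is the cells, selection or backbone. Check that all the origins are compatible, including the Cas3 plasmid's, remembering that pUC, pBR322 and most pET vectors share a group.

If only the protospacer version fails, suspect targeting. In type I-F at least, Cascade binding can partly interfere with a plasmid without Cas3, so leaky expression could cost you colonies. Moving the protospacer away from the origin and resistance gene may help, but tighten repression first, and check whether the host has an active cas3 of its own. A mutant with a non-functional PAM should transform normally in either case.

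Restreak your small colonies now, because you only need one good clone, but sequence its protospacer, PAM and array to exclude escapers. Failing that, put the reporter in first and add Cascade and the array afterwards under repression.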